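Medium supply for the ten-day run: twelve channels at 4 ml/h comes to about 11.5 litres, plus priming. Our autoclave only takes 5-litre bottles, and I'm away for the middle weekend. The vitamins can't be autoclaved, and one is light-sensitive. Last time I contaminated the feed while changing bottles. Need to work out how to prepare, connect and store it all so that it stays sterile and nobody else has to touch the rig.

I'd make 14 litres as four 5-litre bottles of 3.5 litres each, all connected before the run so there is never a bottle change. That leaves headspace for autoclaving and about two days spare, less priming.

Give each bottle a cap with a weighted dip tube, a 0.2 µm hydrophobic vent filter and a capped addition port. Join the outlets with Y-pieces into one feed line. If the bottles fit in one load, autoclave them already joined. Otherwise, wrap the connectors in foil and join them in a flow hood. Clamp the outlets, leave the vents open and allow about 60 minutes at 121 °C, or your validated cycle for that volume. Keep anything that precipitates or caramelises separate.

Once the bottles are cold, add the vitamins in the hood through a 0.2 µm syringe filter, using 3.5 ml per bottle of a 1000-fold stock. Do this on the starting day, after the base medium has stood for two or three days to reveal contamination. Cover the bottles and feed tubing with foil, and check that the vitamins will last ten days at room temperature. If one won't, keep the bottles chilled, with a warming coil and bubble trap before the channels, since cold medium releases gas.

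Stand the bottles at the same height and prime every branch completely, so they siphon to a common level and empty together. Test this overnight with water, because one blocked vent or airlock can stop a bottle feeding. Put a drip break upstream of the channels to stop bacteria growing back into the feed.

If you can get a presterilised 20-litre media bag, pumping the complete medium into it through a sterile 0.2 µm capsule filter is simpler still and needs no venting.

Use a vented 20-litre waste container in a spill tray, with the outlet above the liquid. Before the weekend, check that at least 4 litres of feed remain and that the pump tubing hasn't flattened.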